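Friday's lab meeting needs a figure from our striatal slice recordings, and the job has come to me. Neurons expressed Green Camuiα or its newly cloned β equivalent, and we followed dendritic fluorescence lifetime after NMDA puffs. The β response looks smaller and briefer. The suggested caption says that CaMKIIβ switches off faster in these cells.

That caption assumes both constructs make holoenzymes. The paired tags are harmless to α assembly but appear to compromise β, at least in cell-line lysate. With fewer neighbours to phosphorylate it, a subunit should shut off early, which could explain both features of our traces.

I'll request fluorescence size-exclusion profiles of both sensors against singly labelled α and β, looking for excess late peaks. If those appear, we need to restore assembly and reimage. For Friday I'll write, "The β sensor responds more briefly and weakly; altered assembly has not been excluded."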